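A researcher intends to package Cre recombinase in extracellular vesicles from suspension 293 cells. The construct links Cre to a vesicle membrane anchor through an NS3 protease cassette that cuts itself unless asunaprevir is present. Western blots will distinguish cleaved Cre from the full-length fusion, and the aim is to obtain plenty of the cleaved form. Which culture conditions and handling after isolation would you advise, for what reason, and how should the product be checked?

Question 1. How should the vesicles be made?

Answer. Produce them without asunaprevir, isolate them at 4°C, and use them fresh or store them at −80°C. Blocking the protease and warming later fails, because vesicles made under the drug hold almost entirely tethered Cre. Drug-free vesicles yield cleaved Cre with some fusion. Neither kind releases appreciably more during up to 72 hours at 22 or 37°C.

Question 2. How well is the reason understood?

Answer. The outcome is clear, but the mechanism is not. Cleavage may be slow enough for intact fusion to enter forming vesicles and be cut there, or cutting may occur during isolation or lysis. Nobody knows why it stalls after isolation. Leftover drug cannot be the whole explanation, since drug-free vesicles also stall.

Question 3. What should be checked?

Answer. Blot cells and vesicles for cleaved Cre near 38 kDa and fusion near 100 kDa, marking the latter with a small culture given 3 µM asunaprevir. A cleaved band does not prove that Cre is free inside intact vesicles. Keep that treated culture as a control only, and make the main batch without drug or warming.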